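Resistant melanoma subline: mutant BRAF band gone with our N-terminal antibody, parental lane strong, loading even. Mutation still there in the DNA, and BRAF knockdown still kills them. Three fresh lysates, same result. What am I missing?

Your best bet is a shortened BRAF splice variant that has lost your antibody's epitope. These variants drop the RAS-binding region but keep the mutant kinase, and resist inhibitors by dimerizing.

1. Reblot with a C-terminal antibody, or VE1 if the mutation is V600E. Keep the membrane uncut and look around 40 to 65 kDa, with parental lysate alongside.
2. Run RT-PCR from exon 1 to beyond the mutation, and sequence any shorter product. The classic p61 form lacks exons 4 to 8, but other deletions occur, so compare yours with the epitope.
3. If that finds nothing, use RNA sequencing or 5' RACE to look for a fusion replacing the N-terminus. An internal genomic deletion can also mimic splicing, so check exon copy number.

To confirm that the variant drives resistance, test whether a junction-specific siRNA restores drug sensitivity.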